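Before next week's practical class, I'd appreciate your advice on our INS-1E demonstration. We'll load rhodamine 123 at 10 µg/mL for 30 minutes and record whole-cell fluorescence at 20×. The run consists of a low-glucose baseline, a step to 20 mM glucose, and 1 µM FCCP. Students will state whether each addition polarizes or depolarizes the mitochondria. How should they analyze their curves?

A quick whole-cell reading would wrongly report hyperpolarization if you added oligomycin at high glucose, because that drug dims the mitochondria themselves in these cells. Your only additions are glucose and FCCP, and for both, whole-cell traces give the correct direction, which is all the class needs.

Keep the 20× objective. Have students outline cells, subtract background, and divide each curve by its mean baseline value. They should read the fall after glucose as hyperpolarization and the rise after FCCP as depolarization.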